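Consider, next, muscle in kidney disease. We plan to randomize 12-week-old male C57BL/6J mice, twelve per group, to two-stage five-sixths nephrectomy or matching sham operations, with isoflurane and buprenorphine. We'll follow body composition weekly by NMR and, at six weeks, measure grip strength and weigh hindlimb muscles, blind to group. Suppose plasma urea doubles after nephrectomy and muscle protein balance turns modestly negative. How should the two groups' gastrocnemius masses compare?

We can treat muscle mass as the running total of synthesis minus breakdown. Doubled urea fits moderate renal impairment, and a modestly negative protein balance sustained over weeks means that the nephrectomized mice lose muscle protein. Meanwhile, the shams should hold steady or gain a little.

Does starting at twelve weeks change that? Younger mice could show a larger gap because stunted growth adds to wasting. Ours are past their fastest growth, but age would have to prevent a protein deficit from translating into mass to erase the difference. There is no good reason for that, and both groups are the same age. C57BL/6J mice are also relatively resistant to progressive kidney damage, but we have already stipulated uremia and negative balance, so this mainly argues for a modest effect.

Could retained water conceal the loss? It would take several percent extra muscle water to offset several percent less tissue. Marked edema is unlikely at this severity, since remnant kidneys concentrate urine poorly and these mice tend toward polyuria. Fluid shifts could blur NMR lean mass, and a dry muscle weight would resolve any disagreement.

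We should expect lighter gastrocnemius muscles after nephrectomy, by roughly 5 to 15% as an estimate, probably alongside lower lean mass and somewhat weaker grip. We would report absolute mass or mass relative to tibia length, because dividing by a body weight that also falls could hide the loss. The difference would include any contribution from reduced appetite.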